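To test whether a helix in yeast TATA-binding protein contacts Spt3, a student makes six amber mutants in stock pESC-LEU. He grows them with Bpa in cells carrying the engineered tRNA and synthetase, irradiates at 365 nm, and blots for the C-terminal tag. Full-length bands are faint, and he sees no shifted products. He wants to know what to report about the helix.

Reporting "no contact" could mistake poor Bpa incorporation for a lack of binding.

Question 1. What could be limiting incorporation?

Answer. A leucine tRNA gene starts 463 nucleotides upstream of this vector's LEU2 start codon and reportedly interferes strongly. Other LEU2 vectors need checking too.

Question 2. How should he fix it?

Answer. He should confirm that HpaI and SfoI each cut once, delete the segment between them, religate, verify the plasmid, and rebuild his mutants.

Question 3. How much will that help?

Answer. The evidence is only qualitative, so he should compare a known contact position on both backbones.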